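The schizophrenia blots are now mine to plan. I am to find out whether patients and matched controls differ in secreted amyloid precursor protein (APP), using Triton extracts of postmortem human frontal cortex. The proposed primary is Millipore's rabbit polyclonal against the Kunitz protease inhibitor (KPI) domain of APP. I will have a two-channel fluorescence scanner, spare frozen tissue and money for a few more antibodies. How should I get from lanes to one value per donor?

Ordinarily I would box all the signal around APP's size and call it secreted APP, but that would count an unidentified protein. In human frontal cortex detergent extracts, this antibody detects a band near 100 kDa besides the one near 120 kDa. Only the upper one aligns with the cleaved forms, sAPPα and sAPPβ.

I will start with two extracts, loading 30 μg per lane on a 7.5% SDS gel. I will image anti-KPI (1:500) and IBL mouse anti-sAPPα (1:100) in different channels. IBL anti-sAPPβ (1:100) is another rabbit antibody, so adjacent lanes must be probed with it separately. I need both references because the two cleaved forms can migrate differently.

Next I will compare the KPI signal with each reference's upper band. Their lower bands come from APP695, a splice form without KPI, so they cannot vouch for a KPI band. If everything aligns, I will quantify it all as pooled KPI-containing APP. Otherwise, only the aligned band gets that name. I will measure the other separately, run the group comparison with and without it, and report both if the conclusions differ.

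Secretion needs more, since full-length APP can carry KPI and runs close by. I will probe a separate lane for APP's intracellular C-terminus, which secreted forms lack. If that marks the upper band, I will quantify with the IBL antibodies instead, counting both of their bands. If it does not, and my full-length positive control works, the band is mostly cleaved APP. Even that does not show release from cells. To enrich secreted forms, I would first try a detergent-free, high-speed supernatant.

My supervisor is likely to ask, "Are you sure that spin will give you a clean secreted fraction?" No, it is a reasonable first attempt with no guarantee. I will repeat the C-terminal check on the supernatant, and if the upper band is marked, I will use the IBL antibodies and report cleaved APP.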